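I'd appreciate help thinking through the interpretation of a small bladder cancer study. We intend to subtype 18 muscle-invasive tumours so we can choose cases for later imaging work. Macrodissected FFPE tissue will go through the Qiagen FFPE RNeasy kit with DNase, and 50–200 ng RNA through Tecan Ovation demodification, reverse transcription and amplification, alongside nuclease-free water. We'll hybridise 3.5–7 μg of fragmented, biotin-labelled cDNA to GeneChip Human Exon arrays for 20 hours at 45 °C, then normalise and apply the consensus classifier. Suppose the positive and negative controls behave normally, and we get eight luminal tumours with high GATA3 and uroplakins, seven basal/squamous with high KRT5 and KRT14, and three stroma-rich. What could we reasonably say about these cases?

My first question is whether enough usable RNA goes in. At roughly 10–20 pg per cell, 50–200 ng represents a few thousand to twenty thousand cells. Even if fixation left only a tenth usable, abundant transcripts such as keratins and uroplakins would still supply many thousands of templates. Fragments of roughly 100–200 bases also suit random-primed amplification and 25-base probes.

Next I wonder whether amplification or hybridisation could flatten the differences. The cDNA load varies only twofold, which normalisation should largely absorb, while these markers commonly differ tenfold or more between luminal and basal tumours. Saturation could compress that contrast, but it would hardly create two opposing, coherent marker patterns. The classifier also uses correlations across hundreds of genes, and the normal water control argues against substantial amplification background.

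Then I consider what was dissected. Muscle and fibroblasts would need to supply a large share of the RNA to dominate a profile, which is plausible in invasive tumours even after macrodissection. However, that contribution is what the stroma-rich class describes. Those three calls characterise the sampled tissue, and their cancer cells could still lean luminal or basal.

I would say these cases comprise eight luminal, seven basal/squamous and three stroma-rich tumours in the regions sampled, a credible mix and a reasonable basis for choosing imaging cases. I would favour those with high correlations and clear separation from the next class, and image sections adjacent to the extracted tissue. I wouldn't infer population frequencies or treatment response from these 18.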